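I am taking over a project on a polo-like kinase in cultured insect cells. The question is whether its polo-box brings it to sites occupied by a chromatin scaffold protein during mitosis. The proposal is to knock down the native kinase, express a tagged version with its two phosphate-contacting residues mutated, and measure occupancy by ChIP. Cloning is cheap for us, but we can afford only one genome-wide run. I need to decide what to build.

What would I conclude if half the signal stayed? With only this construct, very little. Budding yeast Cdc5 with the matching changes, H641A/K643M, keeps about 50–70% of its cohesin-site signal in G2/M, yet that recruitment almost entirely requires docking on Scc1. W517F/V518A/L530A and W517F/H641A/K643M each take away nearly all of it. My kinase may behave likewise, and an extra clone is a cheap way to find out.

I will locate the equivalent residues by alignment and make one triple mutant. Both mutants then go through ChIP-qPCR at a few scaffold sites, in three separate cultures, beside wild-type and untagged controls. I also need a Western blot showing comparable soluble amounts.

For evidence that involves no change to the kinase, I will swap groups of scaffold serines and threonines for alanine, looking beyond Cdk motifs, and check that the scaffold stays on chromatin.

If the double mutant reaches background at normal abundance, it gets the genome-wide run. If only the triple does, I will sequence that one and use the scaffold mutants to check the conclusion.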